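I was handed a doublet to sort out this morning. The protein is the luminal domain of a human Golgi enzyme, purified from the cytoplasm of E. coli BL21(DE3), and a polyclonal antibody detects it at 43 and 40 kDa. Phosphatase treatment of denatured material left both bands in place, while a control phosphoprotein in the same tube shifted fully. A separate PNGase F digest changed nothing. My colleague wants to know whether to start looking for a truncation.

I will recommend going ahead with the search for a truncation. I would hesitate if this protein carried N-glycans, because such a doublet can resist phosphatase and PNGase F individually and then merge when they are combined. In that situation I would repeat the phosphatase on deglycosylated material, however good the control looked.

But this preparation comes from BL21(DE3), which does not N-glycosylate proteins, whatever happens to the enzyme in a human Golgi. There are no N-glycans to remove, so combining the enzymes would add nothing. The substrate was also denatured, which makes shielding by folding unlikely. I can take the ordinary reading that phosphate probably does not explain the gap, without claiming that the protein has none.

I will request intact masses and compare them with the full construct, possible clipped forms, and products of internal start codons. If the assignment is ambiguous, I will send both bands for peptide mapping and N-terminal sequencing. I will also boil fresh cells directly in sample buffer to see whether the smaller form exists before purification.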